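When does a good start guarantee a good finish?

Fly larvae short of moulting hormone may moult once when fed cholesterol, probably through residual enzyme activity, and then stall. Scoring only that moult suggests a cure, although the hormone pathway remains weak throughout.

Stem cells frozen in gels may look healthy a day after thawing, then stop growing and begin dying, probably through delayed injury from rapid cooling. Both assessments stop before the demanding part has been attempted.

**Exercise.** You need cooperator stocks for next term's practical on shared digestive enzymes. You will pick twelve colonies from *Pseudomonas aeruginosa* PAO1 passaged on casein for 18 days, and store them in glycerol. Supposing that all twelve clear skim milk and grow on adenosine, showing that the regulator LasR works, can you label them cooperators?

**Solution.** These tests also cover only early requirements, leaving later failures invisible. The halo corresponds to the first moult or first day's survival: it shows protein being cut, whereas growth on casein further requires a secreted aminopeptidase. You could hand the class mislabelled cheaters. Here the remedy is another medium, rather than longer observation.

Mutants lacking RpoS pass both tests, exploit others' aminopeptidase, and can form a quarter of such populations. Patch all twelve, with wild-type and rpoS controls, onto ammonium-free M9 agar containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. Reject any with weak or absent growth after 24 hours at 37°C. Partial mutants can slip through, so sequence rpoS in the remainder and confirm good growth alone on casein before labelling.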